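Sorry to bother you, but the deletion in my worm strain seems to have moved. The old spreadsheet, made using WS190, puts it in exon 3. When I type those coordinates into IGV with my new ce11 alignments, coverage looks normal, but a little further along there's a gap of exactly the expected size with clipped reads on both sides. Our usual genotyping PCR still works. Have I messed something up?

No, this is almost certainly a difference between genome versions. WS190 corresponds to ce6, while ce11 is WBcel235, and corrections to the reference shifted the coordinates. A gap of the right size, clipped reads and a working PCR all fit your original deletion.

Either check will confirm it:

- Put the old coordinates through UCSC LiftOver from ce6 to ce11, using chromosome names such as chrIII. They should land on the gap.
- Run your genotyping primers through UCSC In-Silico PCR against ce11. They should flank it.

Then add the new coordinates to the spreadsheet, labelled with the assembly. Note the transcript ID too, because exon numbering can change, and save about 30 bases from each flank so you can find the deletion in any future version.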